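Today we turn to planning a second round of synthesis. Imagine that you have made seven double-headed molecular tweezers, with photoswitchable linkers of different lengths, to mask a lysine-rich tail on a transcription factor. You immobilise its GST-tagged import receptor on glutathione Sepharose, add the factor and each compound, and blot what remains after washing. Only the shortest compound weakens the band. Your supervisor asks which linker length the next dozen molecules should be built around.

Notice that every lane involved Sepharose, which these tweezers can bind. Your shortest compound may simply be the least sticky. That behaviour is thinly documented, so look for yellowing or prey retention on bait-free beads. Before choosing a linker, measure anisotropy in solution. Mix 50 nM fluorescent tail peptide with 20 µM compound first, since breaking an established tight complex may fail. Then titrate in receptor, keeping both concentrations steady, and fit KD. Divide by the KD without compound, and build on the linkers giving the largest reproducible ratios.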